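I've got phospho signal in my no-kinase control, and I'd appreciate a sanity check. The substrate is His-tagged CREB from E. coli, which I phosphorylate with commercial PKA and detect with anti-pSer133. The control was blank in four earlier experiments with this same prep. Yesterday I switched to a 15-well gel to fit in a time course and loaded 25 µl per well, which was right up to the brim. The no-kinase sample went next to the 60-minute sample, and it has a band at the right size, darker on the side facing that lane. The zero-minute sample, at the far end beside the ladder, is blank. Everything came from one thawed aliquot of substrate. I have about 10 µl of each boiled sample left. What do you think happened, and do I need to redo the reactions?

This is almost certainly spillover from the 60-minute lane, and you shouldn't need to redo the reactions. The wells were brim-full, the band is darker towards that neighbour, and the blank zero-minute sample shows that the substrate aliquot itself gives no signal.

Rerun the leftovers to get a clean blot:

1. Warm the samples briefly and spin them down to recover the condensate.
2. Load the same volume of each, about 8 µl, slowly with gel-loading tips. If yesterday's signal was strong, use 4 to 5 µl and keep enough for another run.
3. Put the no-kinase control beside the zero-minute sample, with the ladder or a lane of 1× sample buffer separating them from the phosphorylated samples.
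4. Expose until the 60-minute band is as strong as yesterday's, so a blank control can't be put down to the smaller load.

If the control is blank, use the new blot for your time course, since the other lanes may have spilled too. If an even band remains across the control lane, that tube probably picked up PKA or phosphorylated sample. In that case, set up a fresh no-kinase and 60-minute pair to confirm.

For future 15-well gels, keep loads to about two thirds of the well, roughly 15 µl here.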